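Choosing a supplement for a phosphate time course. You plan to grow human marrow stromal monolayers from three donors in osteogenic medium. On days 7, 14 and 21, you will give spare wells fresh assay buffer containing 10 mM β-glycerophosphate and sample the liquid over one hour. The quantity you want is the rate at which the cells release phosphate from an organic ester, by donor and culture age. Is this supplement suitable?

Yes. β-Glycerophosphate causes trouble when it is meant to provide a steady phosphate dose during differentiation. Free phosphate then resets with every feed and rebuilds at rates that vary with donor and stage, complicating marker comparisons. For that job, 3 mM sodium phosphate is the usual remedy, though results differ across labs and need a local check.

Here, the release rate is the quantity being measured. Differences between donors and culture ages are your signal, and sodium phosphate would bypass the very reaction you want to follow. Run the assay in the ordinary way.

1. Prepare a phosphate-free assay buffer, and use the same pH, volume and temperature on every assay day.
2. Rinse the layers with that buffer to remove residual medium. Avoid phosphate-buffered saline.
3. Add warmed buffer containing 10 mM β-glycerophosphate, and take a starting sample immediately.
4. Include cell-free wells with substrate to measure background breakdown. Also include cell layers without substrate to measure phosphate coming from the cells or existing deposits.
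5. Take small samples at regular intervals, such as every ten minutes, and record the volumes removed.
6. Measure inorganic phosphate colorimetrically against standards in the same buffer. Keep color development times equal, and dilute samples that exceed the standard range.
7. Convert concentrations to amounts, allowing for the samples withdrawn. Fit the early, straight part of amount against time, and subtract the slopes of both controls. If the curve flattens early, sample over a shorter period.
8. Divide the corrected slope by the well's DNA or protein content, so that denser layers are not mistaken for more active cells.

You do not need a calcium-to-phosphate ratio, because you are making no claim about mineral quality. Keep β-glycerophosphate as the substrate, and report the normalized rate for each donor on each day.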